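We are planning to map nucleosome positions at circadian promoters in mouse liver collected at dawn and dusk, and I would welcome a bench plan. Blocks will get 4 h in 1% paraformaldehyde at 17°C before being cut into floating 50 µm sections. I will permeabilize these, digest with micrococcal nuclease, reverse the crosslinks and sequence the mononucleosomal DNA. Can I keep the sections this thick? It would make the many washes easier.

The only enzyme that has to cut chromatin inside your sections is micrococcal nuclease, and it digests liver fixed this way well at 50 µm.

Thickness becomes a problem when such sections are used for restriction-based Hi-C. MboI performs poorly above about 10 µm, even in material that gives good nucleosomal bands, so that work calls for 8–10 µm. You are collecting nucleosomes, and a ladder therefore reports on the very reaction you need.

After fixation, quench with glycine and cut in ice-cold PBS. Put similar amounts of tissue in each tube, permeabilize, and run your ordinary nuclease titration in calcium-containing buffer. Stop with EDTA or EGTA, reverse the crosslinks, remove protein and inspect the purified DNA on a gel. Choose conditions that give mostly mononucleosomes, and match the extent of digestion between dawn and dusk samples, since it affects which nucleosomes you recover. Then make libraries from the fragments of roughly 150 base pairs.

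Stay with 50 µm for both time points.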